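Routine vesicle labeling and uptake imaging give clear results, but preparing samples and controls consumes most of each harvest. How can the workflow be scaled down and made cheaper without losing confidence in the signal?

I'd move to small imaging wells, label one small aliquot per harvest, and run the full control set only when something changes. With a clear signal already, you can probably cut consumption severalfold.

- Shrink the wells first. A glass-bottom 96-well plate needs 50 to 100 µL per well, and a 384-well plate needs 20 to 30 µL, against roughly 250 µL for an eight-well chamber slide. Keep vesicle concentration and cell density constant, and fill the outer wells with PBS to limit evaporation.
- Titrate once. Try your current dose, half and a quarter, then use the lowest that stays clearly above controls, with threefold as a reasonable working margin.
- Match the cleanup to the sample. Label 50 to 100 µL at your usual dye and vesicle concentrations, and use a size-exclusion column designed for that load. Low-binding tubes and fewer transfers help, and avoiding a second pelleting often saves the most material.
- Keep the controls that cost no vesicles. Include untreated cells and dye-only buffer taken through the same cleanup every time. Processed unconditioned medium is also worthwhile, particularly if you use serum.
- Ration the controls that do cost vesicles. Run detergent-treated material and 4 °C uptake during validation, then repeat them when the dye lot, cells or isolation method changes, and for key figures. Remove the detergent before dosing. If you shrink the lysis volume, keep the same amount of detergent per particle and check that the particles are gone, since surviving vesicles or aggregates can keep this control bright.
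- Get more from each well. Use duplicate wells, image five to ten fields in each, and take time courses live. Spend the savings on at least three independent harvests, since those are your real replicates.

Before switching, run the old and new formats side by side from one harvest with identical microscope settings. If separation from the controls holds, carry on. If it drops, check recovery after cleanup before raising the dose, and fall back on labeling a larger batch and freezing single-use aliquots at −80 °C. Including one such aliquot on each plate also gives you a cheap reference for drift.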